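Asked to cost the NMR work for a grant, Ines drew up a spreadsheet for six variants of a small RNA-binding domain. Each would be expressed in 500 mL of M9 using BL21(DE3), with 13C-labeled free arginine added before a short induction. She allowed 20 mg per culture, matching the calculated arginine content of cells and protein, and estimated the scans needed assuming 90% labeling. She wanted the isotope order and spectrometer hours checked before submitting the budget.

Arginine incorporation in ordinary E. coli is a sigmoidal function of dose, lagging up to around 40 mg/L before exceeding 85% at 80–120 mg/L. Calculated cell content understates the need, despite feedback inhibition.

Ines has budgeted 40 mg/L, so her hours are too optimistic. Scan count scales with the inverse square of the labeled fraction, meaning half the expected label costs four times the time. She should order for 100 mg/L, or 300 mg altogether, plus a pilot. Not every lab sees the same response, so the pilot's measured incorporation should set the final booking.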